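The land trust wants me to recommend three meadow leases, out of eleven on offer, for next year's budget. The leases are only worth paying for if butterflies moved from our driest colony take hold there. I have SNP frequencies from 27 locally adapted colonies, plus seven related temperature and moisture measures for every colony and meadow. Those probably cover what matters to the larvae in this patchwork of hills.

The budget depends on my ranking, so I need stable SNP effects. With 27 colonies, one joint model divides effects noisily among correlated variables, which can hurt more than counting shared effects twice. I'll standardize the variables, fit one latent factor mixed model per variable, and stack the coefficients as columns of B, with L SNP rows. Each meadow's geometric genomic offset is dᵀBᵀBd/L, where d holds its scaled differences from the source. The lowest three get priority. Support comes only from simulations, so I'll check whether those three survive dropping each colony.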